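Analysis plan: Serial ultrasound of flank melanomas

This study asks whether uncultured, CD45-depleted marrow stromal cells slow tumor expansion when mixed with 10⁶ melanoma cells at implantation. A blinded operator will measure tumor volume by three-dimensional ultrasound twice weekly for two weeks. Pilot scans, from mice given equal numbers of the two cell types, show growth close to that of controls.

The primary contrast will use a reduced dose, 10⁵ stromal cells, against tumor alone. Suppression evident at one stromal cell per ten tumor cells can fade at parity and disappear at double, so escalating from the pilot could conceal it.

We will compare log-volume trajectories at ratios of 0, 0.1, 1, and 2, accounting for repeated measurements and treating dose as categorical. Because evidence is thin and inconsistent across laboratories, the analyst must check this pattern in our data. Null conclusions will cover only the tested doses.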